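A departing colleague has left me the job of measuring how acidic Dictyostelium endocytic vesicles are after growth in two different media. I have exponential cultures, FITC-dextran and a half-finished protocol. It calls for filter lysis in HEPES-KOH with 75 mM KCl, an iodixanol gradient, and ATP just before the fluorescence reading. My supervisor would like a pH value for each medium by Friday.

What I need most is for the proton gradient to reach the cuvette intact, and the KCl worries me. Once monovalent ions pass about 25 mM, these vesicles can stick together and lose acidity, probably by trading protons for cations while the cold pump sits idle. The final ATP addition may not bring that acidity back.

I will lyse and spin in 210 mM sucrose, 20 mM HEPES, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Potassium and sodium already total 18 mM, so I will set pH 7.3 with Tris instead of KOH.

The iodixanol step goes too, since lengthy purification risks lasting acidity loss. I will clear debris at low speed, pellet at 20,000×g for ten minutes, and read promptly in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin.

The salt limit is approximate, and not every lab finds it. Before comparing media, I will split one culture between the two buffers at matched osmolarity and examine pH and clumping.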